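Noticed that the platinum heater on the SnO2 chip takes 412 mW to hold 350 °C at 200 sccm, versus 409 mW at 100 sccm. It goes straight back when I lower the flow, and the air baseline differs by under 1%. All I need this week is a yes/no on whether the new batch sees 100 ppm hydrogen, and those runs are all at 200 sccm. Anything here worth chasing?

No, there's nothing here worth chasing. Faster flow carries a little more heat away from the chip, so the heater needs slightly more power to hold 350 °C. An extra 3 mW is about 0.7%, which is reasonable when most of the heat leaves through the mounting, leads, surrounding gas and radiation regardless of flow. The immediate return when you lower the flow is just what ordinary cooling should do.

The baseline difference of under 1% is also negligible for your purpose. A working SnO2 sensor at that temperature should respond to 100 ppm hydrogen with a much larger resistance drop, typically tens of percent or more. Since all your runs are at 200 sccm, the flow dependence doesn't enter the comparison anyway.

Go ahead with the batch. Let the baseline settle in air, apply hydrogen for five to ten minutes, then return to air, keeping the total flow at 200 sccm and the humidity the same throughout. A clear drop that recovers and repeats over two or three pulses is your yes.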